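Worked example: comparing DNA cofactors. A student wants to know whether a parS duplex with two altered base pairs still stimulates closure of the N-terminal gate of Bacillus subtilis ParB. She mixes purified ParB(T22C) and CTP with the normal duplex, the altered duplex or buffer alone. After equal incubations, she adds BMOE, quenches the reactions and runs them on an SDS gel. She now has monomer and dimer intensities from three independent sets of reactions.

Gate cross-linking misleads when it is used to estimate how much ParB is on the chromosome in cells. There, normally hydrolysing ParB gives almost no T22C dimer despite gathering at parS, while hydrolysis mutants close largely without parS. Here the protein is purified, and the question concerns closure itself. Under these conditions CTP and parS give a clear dimer, so the usual analysis is appropriate.

Subtract the local gel background from each band, making sure that none is saturated. For each lane, calculate the dimer fraction as dimer divided by the sum of dimer and monomer. Confirm that the normal duplex gives clearly more dimer than buffer alone, since these two reactions define the working range. Then compare the altered duplex with both, showing all three replicates.

A value near the normal duplex means that the altered site still stimulates closure at this concentration and incubation time. A value near the buffer control means that it does so poorly. If the two duplexes look alike, shorter incubations can reveal a difference in rate.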